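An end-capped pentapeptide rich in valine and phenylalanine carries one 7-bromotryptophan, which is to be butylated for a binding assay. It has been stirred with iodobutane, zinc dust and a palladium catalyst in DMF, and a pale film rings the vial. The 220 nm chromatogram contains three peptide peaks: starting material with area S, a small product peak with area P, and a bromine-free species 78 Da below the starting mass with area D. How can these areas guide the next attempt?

Most people would add reagents or heat to drive S down. To see why that misleads, note that each peptide molecule survives, couples or exchanges bromine for hydrogen. Assuming similar absorbances and T = S + P + D, conversion is (P + D)/T. It rises even when only D grows, so the useful quantities are P/T and D/T.

Negishi coupling requires the peptide to meet dissolved catalyst and organozinc. The film suggests that much of it stays solid, a condition associated with large S and D. More reagent does not dissolve it, so the solvent must change.

DMSO dissolves such peptides and permits coupling. Neat DMSO is less effective than a DMF-rich blend, however, possibly through metal coordination. It follows that DMSO should be the minority component.

Start with dry, degassed 3:2 DMF/DMSO, check dissolution at working concentration, and couple under argon at 40 °C for 24–48 hours. Aim for P/T of 0.8–0.9 and D/T below 0.1, although 7-bromotryptophan reacts less readily. The blends have only been tried on one 6-bromo peptide, so compare 3:1 alongside on a small scale.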